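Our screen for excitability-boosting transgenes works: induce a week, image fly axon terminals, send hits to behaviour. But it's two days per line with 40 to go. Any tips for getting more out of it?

First check that your hits really spike more. After days of channel expression, terminal calcium can look normal with spiking nearly abolished, probably through local compensation. NaChBac can do this in Kenyon cells, though your transgenes and cells may differ. Before the other 40, patch a couple of hits after the week's induction, about ten cells each plus identically induced controls. Count fast spikes against injected current, excluding slow plateaus. Fewer spikes means suppression, whatever the terminals show. Validate later hits likewise before behaviour. If you can't patch, image cell bodies, averaging ΔF/F over all of them, including non-responders.

For speed, overlap lines and make the first pass small. Stagger inductions so flies are ready every imaging day, and run three or four lines per session against a shared control. Use about four flies per line with one short, fixed stimulus series, adding cell bodies, then give only the promising ones the full treatment. Include a validated hit regularly, and subsample your existing data to check that four flies would have caught it.

Time where the two days go. If it's analysis, script the registration and ROI measurements to run overnight. If it's dissection, prepare the next fly while one is recording. If behaviour is cheaper than imaging, consider running it first, though you'll miss lines with subtle effects.

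Compensation can also hide a strong transgene by day seven, so try a couple of hits and a few plausible negatives at one or two days. Spiking can already be suppressed then, so shorten the induction only if spikes or cell body responses show as large a boost. If so, revisit the negatives and use the same timing for behaviour.

Finally, include a near-threshold stimulus, where extra excitability shows best, and record baseline fluorescence, since raised resting calcium can shrink ΔF/F and hide a hit.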